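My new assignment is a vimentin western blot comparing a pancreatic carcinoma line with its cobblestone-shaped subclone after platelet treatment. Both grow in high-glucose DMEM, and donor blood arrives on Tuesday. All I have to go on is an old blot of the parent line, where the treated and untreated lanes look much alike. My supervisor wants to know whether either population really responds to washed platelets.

What will the platelets encounter first? They'll hit nearly 2 mM calcium, and may spend themselves before touching a cell. Simply repeating that blot could understate both responses.

Tuesday's blood should therefore go to an EGTA pilot, read by qPCR at 18–20 hours. Both populations get 0, 1, 1.5, 2, 2.5 or 3.5 mM, followed straight away by platelets (2 × 10⁷/mL), buffer or TGF-β (20 ng/mL). My bet is the near-equimolar 2 mM, with the signal largely gone above 3 mM. It is only a bet, as the benefit is lightly documented and premature activation remains a hypothesis.

Any dose that lifts cells, moves the baseline or alters TGF-β induction is out. Of the rest, I'll carry forward whichever gives the most vimentin with platelets. For the blot itself, I'll add two volumes of fresh medium at 24 hours and lyse on day three.

Untreated parent and subclone belong on one gel, too. If the parent is already rich in vimentin, its lanes could look similar despite a real response.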